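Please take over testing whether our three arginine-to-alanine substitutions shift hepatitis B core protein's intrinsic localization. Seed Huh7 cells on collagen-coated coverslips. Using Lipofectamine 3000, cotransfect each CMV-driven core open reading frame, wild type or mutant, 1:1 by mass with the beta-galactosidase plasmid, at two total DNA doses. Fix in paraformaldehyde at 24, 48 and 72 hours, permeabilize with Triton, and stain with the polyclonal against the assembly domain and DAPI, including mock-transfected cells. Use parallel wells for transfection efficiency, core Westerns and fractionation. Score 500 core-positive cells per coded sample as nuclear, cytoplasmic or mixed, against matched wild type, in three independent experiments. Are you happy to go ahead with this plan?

Core protein forms dimers, assembles into capsids and moves between compartments using signals in its arginine-rich tail. Because assembly depends on concentration, a substitution could appear to alter targeting merely by changing abundance. Two DNA doses, three time points and parallel Westerns should expose that dependence, while the beta-galactosidase plasmid helps distinguish poor delivery from poor accumulation. Some core can also leave cells as naked capsids, but substantial loss would be expected to lower the Western signal.

Detection could mislead if one form of the protein escaped staining. An antibody against the tail would be vulnerable, since the substitutions could alter its epitope and assembly can bury it. A polyclonal against the assembly domain largely avoids both problems. It could still favour capsids or dimers, but fractionation followed by denaturing Westerns provides a check that does not depend on assembly state. Conversely, soluble core can leak from nuclei during fractionation, whereas crosslinking before Triton treatment should retain it on coverslips. The two methods therefore cover each other's main weaknesses.

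Cell division can redistribute capsids when the nuclear envelope breaks down, but matched wild type experiences the same conditions, and the time course should show any drift. Removing arginines may also alter RNA binding, so a shift would not by itself identify a particular import or export signal. That limits the mechanistic interpretation without undermining the comparison. Likewise, the absence of polymerase, pregenomic RNA and envelope proteins suits a question about intrinsic localization, and expressing only the core reading frame avoids cross-reacting precore products.

None of these risks seems likely to produce a misleading result that the existing controls would miss. It is reasonable to go ahead as planned, with fairly high confidence that a consistent shift would reflect the substitutions' effect on core expressed alone in Huh7 cells.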